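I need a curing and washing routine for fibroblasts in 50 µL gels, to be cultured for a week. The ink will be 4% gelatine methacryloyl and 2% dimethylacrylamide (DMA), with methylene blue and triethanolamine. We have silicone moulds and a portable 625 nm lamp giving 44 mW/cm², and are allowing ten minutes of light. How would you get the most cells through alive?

People tend to fear ultraviolet damage first, but your lamp is red. What matters more is that a small, toxic building block is given only a short time to react around living cells. A network holds its shape once enough links span it, even if most of its raw material remains dissolved, so solidity says little about safety.

In your ink, only about a fifth of the double bonds may have reacted when the lamp goes off. Treat that as the end of the danger and you will lose cells to free DMA during the washes, however fast you work.

Fortunately, DMA is much less harmful in the cold, probably because it enters cells more slowly. The evidence is limited, and cold washing hasn't been tested apart from cold curing, but I would do both. Dissolve the gelatine warm, cool the ink as far as pipetting allows, add freshly harvested cells and cast promptly into chilled moulds. Cure with the lamp in a 4 °C enclosure. Give each gel two ten-minute washes in 3 mL of equally cold medium, change the medium again, and only then move it to 37 °C. Rehearse without cells to confirm that the gel lasts an hour in the incubator. Because cooling beforehand stiffens some recipes, use one chilling time throughout and measure the stiffness it gives.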